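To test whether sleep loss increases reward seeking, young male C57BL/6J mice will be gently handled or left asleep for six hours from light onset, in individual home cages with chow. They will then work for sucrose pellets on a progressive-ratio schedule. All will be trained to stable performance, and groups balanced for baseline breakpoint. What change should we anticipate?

Unequal learning would be the standard concern, but training and balancing cover it. However, the reward also meets a bodily need that the treatment may change. Whenever that happens, effort can shift without any general change in reward seeking.

Handled mice can lose about 5% of their weight despite chow, then overeat for hours. That would probably raise breakpoints, with hunger misread as a direct effect of sleeplessness. But laboratories report mixed outcomes, and intake during handling can stay level or more than double, so satiety could lower them instead. Find out which applies.

1. Measure intake, less spillage, and weight change from each mouse's mean at that hour on two baseline days.
2. If eating increases, match it or withhold food from both groups, still checking weight for a deficit.
3. If weight drops, go beyond pair-feeding by adding undisturbed mice fasted to the same loss. This control is unvalidated, so pilot it and record their sleep.
4. Test without refeeding, and treat any increase that fasting reproduces as possibly due to hunger.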